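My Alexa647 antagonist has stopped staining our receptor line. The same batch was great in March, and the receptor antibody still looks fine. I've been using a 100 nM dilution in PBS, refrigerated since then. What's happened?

Most likely your working dilution has run out of usable ligand. At 100 nM in plain PBS, much of it can stick to the tube, and long storage in the fridge also allows hydrolysis, oxidation or microbial growth. The good antibody staining makes receptor loss unlikely.

Make a fresh dilution from the concentrated frozen stock, ideally an unopened aliquot, in buffer with 0.1% BSA in a low-binding tube. Compare old and fresh on the same cells using your March protocol, and include a well of fresh probe plus about 10 µM unlabeled antagonist. If staining returns and is competed away, you have your answer.

If fresh probe fails too, check the stock by LC-MS or try a new vial, since the dye can stay fluorescent after the ligand has degraded. A quick look at another far-red sample will rule out the instrument. If both pass, confirm that the receptor is at the surface and that you're staining live cells, because antibodies can detect internal or fixed receptor that the probe can't bind. Thaw an earlier passage if surface expression has dropped.

From now on, keep concentrated single-use aliquots in the dark at -20 or below, and dilute on the day.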